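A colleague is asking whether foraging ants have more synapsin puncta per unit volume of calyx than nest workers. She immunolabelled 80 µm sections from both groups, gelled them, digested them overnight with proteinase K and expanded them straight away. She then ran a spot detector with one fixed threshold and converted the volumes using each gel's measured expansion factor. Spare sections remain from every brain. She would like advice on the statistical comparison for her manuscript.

A test on these counts could mistake a difference in detectability for a difference between workers. Her puncta lost fluorescence during processing and were then diluted by E³, where E is linear expansion. Weak ones may fall below threshold, especially in the most swollen gels. Correcting the volume does not recover missed objects.

Before choosing statistics, she should process the spare sections with a further antibody round after digestion. Proteinase K can leave plenty to bind. She should wash it out with PBS, incubate in anti-synapsin at 1:50, wash, and incubate in secondary at 1:250, each for two days at 4 °C. Washing and six 15-minute water changes follow. Both groups need identical treatment.

Evidence for the brightening is qualitative, and it does not guarantee complete detection. She should compare once-stained and restained gels from the same brain, run the detector on a no-primary control, and count only at evenly stained depths. She can then calculate density as count × E³ divided by imaged volume, and compare groups with each ant as one replicate.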